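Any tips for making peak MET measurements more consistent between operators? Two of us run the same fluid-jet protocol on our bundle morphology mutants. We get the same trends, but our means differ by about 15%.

First check whether you both reach saturation. Abnormal bundles are sensitive to jet placement, so the same voltage can saturate for one person and fall short for the other. Increase the drive until the current is flat-topped, but agree on a ceiling that spares the tip links and keeps the rows together. Report unsaturated responses as lower bounds.

Bundles with extra or thickened rows can split before all their channels open. For those, try a step toward the tallest row between two identical, safe sinusoidal bursts, in both genotypes. A second-to-first response ratio above one suggests missed current, provided repetition alone gives no increase. Take the largest reproducible response, though it may still fall short of the maximum.

Agree on tip diameter, distance, height and angle, with a reference photograph at the rig. Match age and cochlear position, and choose cells by a fixed rule, since one of you may favour tidier bundles. Use the same series resistance limits and compensation too, because 1 nA through an uncompensated 10 MΩ costs 10 mV, nearly your whole difference at -80 mV.

To locate the offset, run both datasets through one script, then record from each other's dissections for a few days, using one ear each per animal. A difference that follows the dissector suggests tissue damage, while one that follows the recorder suggests stimulation, clamp quality or cell selection.

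With matching trends, 15% is modest and may simply be sampling variation. If it persists, have each person record equal shares of mutants and littermates, and include operator in the analysis, with animal as the replicate.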